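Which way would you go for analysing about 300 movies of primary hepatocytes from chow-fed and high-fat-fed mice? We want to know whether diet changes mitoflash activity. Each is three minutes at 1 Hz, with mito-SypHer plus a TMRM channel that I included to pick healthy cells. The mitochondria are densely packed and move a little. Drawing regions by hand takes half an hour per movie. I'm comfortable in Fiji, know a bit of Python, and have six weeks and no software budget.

I'd automate detection in Python, starting from your TMRM channel, and review the hits in Fiji. A flash is a pH response to a brief depolarisation, and SypHer alone can't tell fewer depolarisations from fewer responses. Find events within whole-cell masks, because packed hepatocyte mitochondria won't segment or track reliably.

- In week one, hand-score both channels in ten blinded movies spanning both diets. Tune on five and reserve five for validation. The pairing may not hold in hepatocytes, so check that drops and flashes nearly always coincide in chow cells. Otherwise, detect each independently.
- Correct drift with pystackreg and outline cells with Cellpose on the mean image.
- Subtract background, smooth by about one pixel and divide by a rolling 45-second median.
- Start with reversible TMRM drops exceeding four times the local noise, covering at least 0.5 square microns for three frames. Join touching pixels across space and time with scikit-image.
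- Extract SypHer at each event. A rise above noise starting within one frame is a flash, whereas both channels dimming suggests movement.

Check misses and false positives separately for each diet, then freeze the settings by week three and run the batch. If validation disappoints, accept or reject candidates by eye from short cropped clips, which still beats drawing regions.

Report depolarisations and flashes per mitochondrial area per minute, excluding lipid droplets, plus the fraction of drops that flash, with the mouse as your replicate. Compare baseline brightness and noise too, since dimmer cells yield fewer detections.

Be careful about selecting healthy cells by TMRM. Diet may itself change membrane potential, so exclude only clearly depolarised cells and report how many each group loses.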